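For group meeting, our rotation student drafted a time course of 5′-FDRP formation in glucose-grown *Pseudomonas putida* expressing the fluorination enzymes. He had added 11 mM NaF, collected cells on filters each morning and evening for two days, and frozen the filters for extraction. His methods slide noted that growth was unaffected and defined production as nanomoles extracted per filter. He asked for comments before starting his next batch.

His definition probably omits most of the product, which would have passed through the filter. In fluoride-fed cultures, 5′-FDRP tends to collect in the liquid, and unaffected growth does not exclude injured membranes. Next time he should catch the filtrate and any rinse, measure both at submicromolar sensitivity, and add their amounts to the filter's, correcting for recovery and sampled volume. Since this behavior is only thinly documented, he should plot the fractions separately too. He can then describe product in the filtrate as extracellular without claiming either leakage or secretion.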